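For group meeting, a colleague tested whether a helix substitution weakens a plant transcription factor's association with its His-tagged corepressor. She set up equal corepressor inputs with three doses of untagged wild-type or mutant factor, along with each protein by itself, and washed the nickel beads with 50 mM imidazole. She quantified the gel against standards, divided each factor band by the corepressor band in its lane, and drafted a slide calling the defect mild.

**Review.** The word "mild" is premature. If wild-type factor keeps more corepressor on the beads during washing, it gets a bigger denominator, which flatters the mutant. This does not necessarily happen with every pair, so she should compare her corepressor bands with the corepressor-only lane over independent repeats.

Unless they agree apart from noise, she should drop the division. The slide should show factor recovered minus its no-corepressor background, as a mutant-to-wild-type ratio at each dose. Equal inputs already make those values comparable. Corepressor recovery belongs in its own panel.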